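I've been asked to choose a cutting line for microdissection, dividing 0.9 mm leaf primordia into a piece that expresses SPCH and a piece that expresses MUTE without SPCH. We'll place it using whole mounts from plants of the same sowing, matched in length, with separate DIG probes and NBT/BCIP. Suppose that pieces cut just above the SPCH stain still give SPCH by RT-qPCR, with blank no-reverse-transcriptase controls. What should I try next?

Genomic DNA would be most people's suspect, but it would also amplify without reverse transcriptase.

What strikes me is that I'd be declaring a region empty with one assay and then testing it with a much more sensitive one. An apparent border may just be where the first assay stops responding. Whatever is thinly spread beyond it stays hidden until something better looks there.

Our border comes from purple precipitate, and NBT/BCIP can show basal SPCH while missing dispersed cells nearer the tip, probably because their signal is too weak for it. The upper pieces could therefore be perfectly cut and still hold cells expressing SPCH. I might spend weeks refining my dissection when the map had understated how far SPCH runs into MUTE territory. Moving the cut up by a fixed margin would be guesswork, as there is no general correction.

Next, then, I'll remap both genes by tyramide amplification, still on separate samples. After the stringency washes I'll quench with hydrogen peroxide, block, and apply mouse anti-DIG followed by peroxidase-conjugated goat anti-mouse. I'll develop with Alexa Fluor 488 tyramide and clear for two days in ClearSee containing 1% Calcofluor White. If I'm right, confocal stacks should reveal granular SPCH signal inside cells above the old line, with none in the sense controls. I'll set a new line from a dozen or more primordia, or give up on an SPCH-free piece if positive cells reach the tip.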